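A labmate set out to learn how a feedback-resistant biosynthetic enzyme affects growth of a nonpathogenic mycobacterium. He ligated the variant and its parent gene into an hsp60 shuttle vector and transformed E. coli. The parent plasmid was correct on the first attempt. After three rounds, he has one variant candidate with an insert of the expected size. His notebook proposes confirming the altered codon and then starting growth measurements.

That lone candidate deserves suspicion. The parent construct shows that the reagents work, while repeated trouble with the variant suggests that E. coli is selecting against it. The promoter is active in that host, and an enzyme freed from feedback may drain its substrate or accumulate product. A survivor could retain the intended codon yet have a broken promoter or reading frame, so both need sequencing from end to end. Nutrient-rich plates do not rule this out, nor would a missing partner subunit.

His best move is to change the host that receives the ligation. He should repeat it directionally, desalt it into water, electroporate the mycobacterium directly and plate the complete recovery on selective agar. PCR spanning a vector-insert junction will distinguish real clones from empty vector and the native locus. He should digest and sequence the amplified cassette, because passage back through E. coli would restore the obstacle.

The precedent is narrow and concerns TrpE, with toxicity inferred. Obtaining intact variants in the mycobacterium would support the same explanation for his enzyme.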